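A test modelled on familiar examples can fail real ones that lack the tested trait. I met this in reading about drug sites mapped with light-activated probes. Sites usually count only if excess drug prevents labelling, yet real sites for weak, greasy drugs can fail, possibly because the probe binds more tightly. Rejection leaves them unresolved.

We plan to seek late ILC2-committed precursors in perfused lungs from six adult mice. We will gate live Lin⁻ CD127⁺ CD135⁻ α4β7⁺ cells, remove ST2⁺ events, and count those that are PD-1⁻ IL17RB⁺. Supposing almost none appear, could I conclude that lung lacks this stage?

Here too, candidates must show a classic trait before being examined, so any class without it will look absent. The α4β7 gate is my competition test, and late precursors may be my unprotected sites. In marrow, α4β7 falls as IL17RB appears, while IL18Rα lasts until after ST2 arrives. I can only suspect the same in lung, but an empty plot wouldn't establish absence.

I'll record α4β7 without gating on it and count Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells, with marrow stained alongside. Backgating should show how many the original gate would remove. Because their identity in lung is presumptive, I'll also sort some and test whether they yield ILC2s.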